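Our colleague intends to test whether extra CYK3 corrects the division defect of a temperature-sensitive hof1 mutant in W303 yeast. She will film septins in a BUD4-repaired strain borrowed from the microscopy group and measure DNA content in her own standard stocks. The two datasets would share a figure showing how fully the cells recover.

Run the synchronized cytometry on the strain being filmed, with wild-type and hof1-only controls confirmed to share its BUD4 allele. Splitting assays between stocks can overstate recovery. In W303 overexpressing DMA2, hyperactive Tem1 restores septin clearance and growth with either allele, yet fully restores division by cytometry only with the native truncation. That dependence is not established for hof1, but matching strains costs little. She should call the rescue complete if the filmed strain also regains its 1C peak like wild type while the hof1-only control does not.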